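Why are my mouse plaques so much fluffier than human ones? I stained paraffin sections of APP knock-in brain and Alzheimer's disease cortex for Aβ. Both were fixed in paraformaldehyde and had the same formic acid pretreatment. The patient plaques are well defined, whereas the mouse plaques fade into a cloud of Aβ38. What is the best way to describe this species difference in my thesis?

**Best answer:** Don't call it a species difference yet. Paraformaldehyde followed by formic acid can blur knock-in mouse plaques and smear Aβ38, even though human plaques withstand similar handling. Bouin's or Davidson's fluid gives solid mouse plaques, so use one of those for morphology. Perfuse a few mice with PBS, fix one hemisphere in Bouin's for a day and the other in paraformaldehyde, then stain and image both identically. Fluffiness that depends on the fixative reflects preparation. If you cannot get more tissue, describe it as possibly artefactual.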